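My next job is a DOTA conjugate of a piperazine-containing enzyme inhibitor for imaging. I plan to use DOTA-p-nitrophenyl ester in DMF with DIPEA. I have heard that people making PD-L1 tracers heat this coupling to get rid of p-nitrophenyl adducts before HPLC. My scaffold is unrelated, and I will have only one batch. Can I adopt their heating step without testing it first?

No, I should spend two aliquots on it. Heat does clear the adducts for sulfonated biaryl PD-L1 ligands with piperidine or piperazine linkers, probably by turning them back into product. Even there, it hasn't been shown to outperform purifying immediately. Sharing a linker doesn't tell me whether my inhibitor survives warm base.

Still, I want to look, because direct purification would discard any conjugate carrying extra p-nitrophenyl groups. When the amine has gone, I'll search the LC-MS for product at amine + 386.18 and for adducts another 121.02, 242.04 and 363.06 higher, all as neutral masses. With no adducts, I'll simply purify.

If they are there, I'll take two portions of the unconcentrated, unacidified mixture and add an internal standard to each. One stays at room temperature and the other spends 3 hours at 70 °C. I'll compare product against the standard, because vanishing adducts could also mean decomposition.

The batch gets those 3 hours at 70 °C only if product rises more in the hot portion. Otherwise it stays at room temperature until HPLC.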